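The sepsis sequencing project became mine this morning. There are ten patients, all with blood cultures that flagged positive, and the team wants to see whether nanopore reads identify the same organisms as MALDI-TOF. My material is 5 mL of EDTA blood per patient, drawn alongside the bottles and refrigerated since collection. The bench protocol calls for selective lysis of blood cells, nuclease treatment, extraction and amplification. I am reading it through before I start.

The standard move is to deplete host DNA, and its weakness shows with positive culture broth: microbes already dominate there, so a gain of roughly 1.6-fold hardly justifies risking an impure, pore-killing library. Does that apply to me? My tubes went into the refrigerator, and nothing has enriched their bacteria. Well over 99% of the DNA should be human, and sequencing it untreated would waste almost every read. I will keep the lysis and nuclease steps as written, carry a blank alongside, and make my normal purity checks before loading.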